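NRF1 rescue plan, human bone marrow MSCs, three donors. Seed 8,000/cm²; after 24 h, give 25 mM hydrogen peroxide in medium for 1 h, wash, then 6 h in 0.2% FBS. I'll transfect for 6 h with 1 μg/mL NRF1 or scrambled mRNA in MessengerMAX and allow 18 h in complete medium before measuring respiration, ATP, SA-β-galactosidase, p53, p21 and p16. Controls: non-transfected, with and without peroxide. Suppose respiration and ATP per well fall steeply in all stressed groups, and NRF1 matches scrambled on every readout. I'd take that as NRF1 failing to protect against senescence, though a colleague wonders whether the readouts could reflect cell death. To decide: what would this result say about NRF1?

At face value, matching scrambled means NRF1 gives no protection. That requires living cells able to translate the mRNA, though. Senescence is usually induced in MSCs with roughly 0.1–0.5 mM peroxide, so 25 mM is about a hundredfold higher and should kill most cells before transfection can help. Respiration and ATP per well would then collapse whichever mRNA follows, and senescence markers would come from debris and a few survivors. Titrate peroxide to a sublethal dose using live/dead counts, confirm NRF1 expression, normalise to viable cells and allow several days for senescence to develop. My colleague's reading holds: this result would reflect killing and leave NRF1's effect on senescence untested.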